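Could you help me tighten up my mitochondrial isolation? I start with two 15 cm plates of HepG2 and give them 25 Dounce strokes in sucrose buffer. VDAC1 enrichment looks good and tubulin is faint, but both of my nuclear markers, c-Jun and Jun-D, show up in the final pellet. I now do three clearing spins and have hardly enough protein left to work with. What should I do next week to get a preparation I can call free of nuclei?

Your preparation may already be clean, so change the marker before doing any more purification. Both c-Jun and Jun-D localize to mitochondria as well as nuclei in HepG2. Their agreement is therefore no confirmation of contamination, and extra spins will cost you mitochondria without clearing the proteins they carry.

1. Order or borrow an antibody against histone H3. This is the essential change, because H3 is a structural part of nuclear chromatin. Keep VDAC1 and tubulin. Pass over any CREB, STAT3, RelA, MEF2D, glucocorticoid receptor or estrogen receptor beta antibodies in your freezer, as those factors also have reported mitochondrial pools.

2. Go back to one clearing spin, at roughly 720 × g for 7 minutes, and retain the pellet as your nuclear control. Draw off only the upper 70% of the liquid. Centrifuge that for 12 minutes at 10,000 × g to collect mitochondria, reserving the supernatant as cytosol.

3. Load 20 µg of each fraction side by side. Since H3 runs at about 17 kDa, leave the dye front on the gel and choose a 0.2 µm membrane if available.

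4. Inspect the nuclear lane first. If H3 is weak there, fix the transfer or detection before interpreting the other lanes.

5. Take a long exposure. The preparation is acceptable when the mitochondrial lane shows VDAC1 enrichment, little tubulin and H3 that is undetectable or only just visible. Keep it even if both Jun bands are prominent. Their mitochondrial share is unknown, so no percentage cutoff can be applied to them.

6. If you see definite H3, add back one slow spin or use fewer strokes next time.

Describe a passing sample as having little or no detectable nuclear contamination, since other organelles remain untested. If you later want to claim that a particular protein resides in mitochondria, you will need independent support, such as immunogold counts against a secondary-only control.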